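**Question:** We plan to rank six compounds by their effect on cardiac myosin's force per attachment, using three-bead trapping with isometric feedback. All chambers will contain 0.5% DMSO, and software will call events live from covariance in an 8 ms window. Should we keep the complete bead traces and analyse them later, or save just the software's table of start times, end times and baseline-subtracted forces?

**Best answer:** Each force in that table depends on a reference taken just after the software decides that an event is over. Whenever a detector announces an ending too early, the reference contains the very signal being measured, and subtraction cancels it.

Under feedback, covariance can spike briefly while cardiac myosin is still pulling. The software would close the event, read its "baseline" under load, and report a force biased toward zero. Nobody can promise that this happens equally often with all six compounds, so one might seem to weaken the motor merely because its events split more often.

Keep the traces, because the repair needs the force inside each gap. Estimate the baseline and its noise from nearby long unbound stretches. Wherever a gap lasts less than 16 ms, twice your window, and motor-bead force fails to regain that baseline, combine the two events. Only afterwards discard events under 16 ms. Average force from 2 ms after binding to 2 ms before the final release, and subtract the baseline measured once force has relaxed after that release.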